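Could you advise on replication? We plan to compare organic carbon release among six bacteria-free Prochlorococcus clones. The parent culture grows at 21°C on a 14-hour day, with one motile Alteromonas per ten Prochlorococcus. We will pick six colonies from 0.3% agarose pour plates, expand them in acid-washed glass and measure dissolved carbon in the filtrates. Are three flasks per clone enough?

Every replicate will inherit whatever was in its founding colony, and you are trusting a gap in a watery gel to keep that colony pure. Where unwanted cells can cross such gaps, a colony can acquire passengers, and replication just repeats their effect.

Pour-plate colonies often stay contaminated, probably because bacteria like your Alteromonas swim to them. They would consume released carbon, so you could underestimate release and mistake differences in contamination for differences between clones. Diluting in liquid is a poor escape, because lone Prochlorococcus often need heterotrophs to survive.

Found the lines on a 0.2 µm polyethersulfone filter lying on soft Pro99 agarose with 1 mM fresh sulfite, 6 mM bicarbonate and 100,000 live helpers per mL. The helpers can then support the cells without mingling with them. Lay the filter just before adding 10 µL drops at 500, 250 and 125 cells/mL, and dry these fully in the hood to stop swimming.

Allow four to six weeks. About 1.25 colonies per drop at the lowest density would support single-cell origin. Pick many more than six, as some will still be contaminated, and screen with marine broth and SYBR staining. Not every strain responds, so schedule a triplicate pilot to estimate variance only once six filter-grown clones have passed again after scale-up.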